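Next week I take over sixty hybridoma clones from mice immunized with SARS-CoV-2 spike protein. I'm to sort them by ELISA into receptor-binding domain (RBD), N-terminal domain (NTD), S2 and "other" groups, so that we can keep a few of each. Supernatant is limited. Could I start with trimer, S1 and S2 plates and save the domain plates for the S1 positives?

That would risk filing NTD clones under "other." Some antibodies bind the trimer and NTD but miss S1, despite NTD lying within it. With evidence from only one set of bought-in S1 and NTD, I can't predict how many of mine will, so I'll look directly. Every supernatant goes on equimolar trimer, S1, S2, NTD and RBD, with controls that bind both domain and subunit. I'll retry S1 by tag capture for any mismatches. Clones positive on only NTD and trimer get kept as leads, and earn the NTD label when trimer knockouts and competition agree.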